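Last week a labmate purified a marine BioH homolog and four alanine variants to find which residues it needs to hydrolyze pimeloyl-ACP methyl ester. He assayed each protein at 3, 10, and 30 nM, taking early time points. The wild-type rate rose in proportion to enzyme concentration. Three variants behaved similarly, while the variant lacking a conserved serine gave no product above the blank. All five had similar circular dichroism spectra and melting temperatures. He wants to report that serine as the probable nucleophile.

The conclusion can go into his report. A damaged biotin-pathway esterase can pass for a healthy one when enzyme is in great excess over what the readout requires. That happens in induced cells, which need very little biotin, and in endpoint assays with so much protein that both fast and slow enzymes finish the substrate.

His measurements were taken at low concentrations where rate tracked the amount of enzyme. In that range a large loss of activity appears directly as a lower rate, so the three variants that resemble the wild type really do retain most of their function. The folding measurements also make instability an unlikely explanation for the inactive one.

He should analyze the data in the ordinary way. Subtract the blank, plot initial rate against enzyme concentration, and divide each variant's slope by the wild-type slope. For the serine variant, he should give an upper bound based on the detection limit, since the assay cannot establish zero activity. Its conservation and loss of activity together justify "probable nucleophile."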